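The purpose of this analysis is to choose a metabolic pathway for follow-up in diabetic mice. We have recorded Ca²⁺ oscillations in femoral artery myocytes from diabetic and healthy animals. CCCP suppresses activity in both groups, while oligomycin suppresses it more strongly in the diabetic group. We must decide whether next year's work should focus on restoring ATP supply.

Greater oligomycin sensitivity could reflect greater production of reactive oxygen species (ROS), which can silence oscillations even when ATP is adequate. Agreement with CCCP does not exclude this.

In both groups, we will cross vehicle and each inhibitor with the presence or absence of 10 µM MitoTEMPO, measuring superoxide and total ROS. Each mouse will contribute inhibition scores of 1 − after/before. If this mitochondrial antioxidant closes the group gap, follow-up will target oxidants. Pursuing ATP will require persistent inhibition despite controlled ROS, plus a measured ATP decline. Published findings disagree, making this local check necessary.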